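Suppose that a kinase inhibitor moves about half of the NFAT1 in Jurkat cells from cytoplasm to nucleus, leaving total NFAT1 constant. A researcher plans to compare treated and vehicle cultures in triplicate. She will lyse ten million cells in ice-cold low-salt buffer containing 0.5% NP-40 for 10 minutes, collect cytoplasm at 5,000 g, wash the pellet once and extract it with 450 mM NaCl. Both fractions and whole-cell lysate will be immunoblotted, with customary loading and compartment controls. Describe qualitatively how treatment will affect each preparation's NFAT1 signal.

The straightforward expectation is that treatment will weaken the cytoplasmic NFAT1 signal, strengthen the nuclear signal and leave the whole-cell signal unchanged. NP-40 in low-salt buffer releases soluble cytoplasmic protein, the nuclei pellet, and 450 mM NaCl extracts transcription factors such as NFAT1 from them. Whole-cell lysate contains both pools, so movement between them does not alter its total.

Mixing of the fractions could undo this, either through cytoplasm remaining in the once-washed pellet or through nuclei breaking in detergent. To conceal the relocation of half the protein, though, the mixing would have to be extensive. Ten million Jurkat nuclei make a small pellet, trapping roughly a few microlitres from a lysate that is typically a few hundred, and a wash dilutes that residue many times more. Ten minutes in ice-cold 0.5% NP-40 is a routine treatment that leaves nuclei largely intact. Modest carryover or leakage would affect both groups and would narrow the difference somewhat without reversing it. The compartment controls, such as tubulin and a nuclear marker, would also reveal gross mixing.

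The straightforward expectation therefore holds. Relative to vehicle, treated cytoplasm will show clearly less NFAT1, roughly half as much if nearly all of it began there, as is usual in resting cells. The treated nuclear extract will show a marked increase from a low baseline, and the whole-cell lysates will show about the same total NFAT1 signal in both groups.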